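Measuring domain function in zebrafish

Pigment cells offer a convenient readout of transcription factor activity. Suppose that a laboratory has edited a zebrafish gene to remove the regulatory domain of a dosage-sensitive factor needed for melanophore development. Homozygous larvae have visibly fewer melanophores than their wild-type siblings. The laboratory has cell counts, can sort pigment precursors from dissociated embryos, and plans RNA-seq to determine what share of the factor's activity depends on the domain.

The comparison should be made at nearly normal protein abundance, which two gene copies do not guarantee. When a domain helps a factor repress its own gene, deleting it can yield two to three times the usual protein. The excess may rescue some melanophores, so even an obvious pigment defect can understate the domain's role. This reasoning derives from one mouse factor whose autorepression was not directly shown, and it must be checked in the fish.

First, obtain a null line when the project begins. Mate deletion carriers (Δ/+) to null carriers (+/−), expecting equal quarters of Δ/−, +/−, Δ/+ and +/+. Incross each carrier line as well, to produce Δ/Δ and complete-loss embryos.

Second, measure the factor by intracellular flow cytometry in genotyped precursors of the same stage. Use an antibody validated in zebrafish that recognizes a region the mutant retains. Calculate relative abundance from geometric mean fluorescence as R = (mutant − null)/(wild type − null). Increased transcript together with increased protein points toward feedback.

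Third, and most importantly, let R select the mutant for the principal counts and sequencing against +/+. Take Δ/− or Δ/Δ, whichever lies nearer one. A doubling or more in homozygotes usually favors Δ/−, whereas unchanged protein makes homozygotes sufficient. With a small excess, Δ/− may fall below normal and should also be compared with +/−.

Fourth, examine both mutants. Compensation is supported when Δ/− larvae have less protein and fewer melanophores than homozygotes while +/− siblings are almost normal. Other traits may be indifferent to dose. Any excess remaining in Δ/− may still hide some of the defect.

Finally, verify cell stage before dividing by the null effect. Isolate precursors with markers independent of the factor and compare their overall expression or chromatin profiles. Null cells that stall earlier exaggerate the denominator. Report genes altered only in nulls as a separate class, since either stage or preserved mutant activity could explain them.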